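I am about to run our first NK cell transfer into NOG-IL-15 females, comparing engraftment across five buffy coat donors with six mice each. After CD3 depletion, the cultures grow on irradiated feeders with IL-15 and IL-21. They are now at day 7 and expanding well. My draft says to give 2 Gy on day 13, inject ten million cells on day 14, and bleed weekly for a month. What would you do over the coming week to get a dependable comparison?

Most people would keep feeding IL-15 until harvest and trust CD3 depletion to protect the mice. However, depletion targets later graft-versus-host disease. Freshly stimulated NK cells can themselves cause weight loss at 24–48 hours, sometimes so drastic that you lose much of one donor's group.

Your main change is to wash all five cultures on day 12 and replate them in cytokine-free medium, omitting IL-15 too. Two days of this should calm the cells without reducing engraftment. Expand a surplus now. On day 14, dose by a fresh viable count, and use an unrested aliquot to confirm lower CD69 with retained CD16, NKp46, NKG2D and CD38.

Also abandon 2 Gy, since even 1.5 Gy is harsh on this strain. Start with 0.9 Gy on day 10.

Not every lab sees the same benefit, so make this run a pilot with irradiation-only controls. Record weight before irradiation, at transfer and every day afterwards. Losses in controls mean revisiting the radiation dose. Losses confined to recipients call for a rest nearer four days, if viability allows.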